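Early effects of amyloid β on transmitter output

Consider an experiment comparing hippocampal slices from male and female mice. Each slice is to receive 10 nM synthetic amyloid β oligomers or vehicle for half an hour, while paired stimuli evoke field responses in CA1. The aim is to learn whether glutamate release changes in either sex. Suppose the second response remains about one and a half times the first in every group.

A steady ratio leaves the question open. At these synapses, low oligomer doses can increase release without moving the paired-pulse ratio, which is read through AMPA receptors that can desensitize or saturate.

Measure vesicle turnover optically. With glutamate receptors blocked by 10 µM NBQX and 50 µM APV, load terminals with 20 µM FM1-43 using 1,200 stimuli at 10 Hz. Wash for 15–20 minutes in 0.2 mM ADVASEP-7, then image every 15 seconds while unloading at 5 Hz. A shorter fluorescence half-life indicates greater release.

For supporting evidence, repeat the paired recordings with 100 µM cyclothiazide, a desensitization inhibitor, in both oligomer and vehicle groups. Under this condition, oligomers can lower a ratio that otherwise holds still. Laboratories obtain different results, including on how the drug affects controls, so measure your own ratio before and 10 minutes after adding it, beside time-matched solvent slices.

Base the conclusion for each sex on its oligomer and vehicle half-lives, and report faster unloading as increased release even where the ratio stays at one and a half.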